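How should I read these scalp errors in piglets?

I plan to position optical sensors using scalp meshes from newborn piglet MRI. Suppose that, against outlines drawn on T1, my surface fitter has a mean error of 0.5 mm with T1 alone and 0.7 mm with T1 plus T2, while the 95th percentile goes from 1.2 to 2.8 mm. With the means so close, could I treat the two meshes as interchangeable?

No. Those means would conceal local errors large enough to misplace sensors. Adding T2 can do this in human newborns with FSL Betsurf, for unknown reasons. In those scans, automatic T1 thresholding can also give much smaller worst errors than T1-only fitting, at similar average accuracy. That advantage needs checking in piglets.

Choose the threshold maximising w0 × w1 × (m0 − m1)², using the voxel fractions (w) and mean intensities (m) on either side. Compare its outline with the T1-only fit, and use whichever has smaller local errors. Leave T2 out unless it helps against tracings on both contrasts.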